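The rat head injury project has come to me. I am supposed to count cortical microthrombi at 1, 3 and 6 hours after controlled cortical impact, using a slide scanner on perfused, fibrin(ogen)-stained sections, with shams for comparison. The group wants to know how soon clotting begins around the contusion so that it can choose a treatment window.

The scanner should handle lodged thrombi. What bothers me is how I would read an empty one-hour slide. In IL-10 knockout mice with P. chabaudi malaria, coagula can be watched drifting through cortical vessels while perfused sections are still unconvincing. Injured rats may or may not behave that way, but if they do, I could recommend treating too late.

I need to see the circulation. I'll give fluorescent fibrinogen in advance, keep injured and sham rats anaesthetised, and image the superficial cortex beside the impact by two-photon microscopy. I want stacks from 4–6 areas and 15–45 minutes of recording, scored blind for both passing and stuck aggregates. The label dose and skull thinning will need a pilot, since I am borrowing a mouse procedure.

Could I just stop perfusing? That would be a gamble, because even a blood-filled slice might miss something that only passes occasionally.

I'll keep the scanner for established clot burden and base the onset estimate on live recordings that begin within the first hour.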